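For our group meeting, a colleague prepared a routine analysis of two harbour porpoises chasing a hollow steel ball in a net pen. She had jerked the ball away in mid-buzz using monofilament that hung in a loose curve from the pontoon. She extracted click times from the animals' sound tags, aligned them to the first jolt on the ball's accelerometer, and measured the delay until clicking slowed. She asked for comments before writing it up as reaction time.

Aligning on the jolt is nearly everyone's first choice, but here it charges the porpoises for time in which they probably had nothing to notice. The monofilament must draw tight and turn the ball's attachment toward the pontoon before the ball leaves. Expect that to add something like a tenth of a second, comparable to the whole response delay.

She should realign the trials using the tag recordings. Plotting the echo envelope after every click as a column, with delay converted to range, will show the ball approaching and then retreating in a V. Its vertex is time zero. She should retain only sharp, visible vertices and repeat her click analysis from those.

Simply subtracting 100 ms would not do, since the lead depends on her rig. She should measure it and confirm that the echo's level and slope scarcely alter meanwhile. The vertex comes slightly after the ball starts travelling, so any response at or before it calls for a second latency, timed from the first bend in the trace.

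Her acceleration data remain useful for reporting how forceful each jerk was.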